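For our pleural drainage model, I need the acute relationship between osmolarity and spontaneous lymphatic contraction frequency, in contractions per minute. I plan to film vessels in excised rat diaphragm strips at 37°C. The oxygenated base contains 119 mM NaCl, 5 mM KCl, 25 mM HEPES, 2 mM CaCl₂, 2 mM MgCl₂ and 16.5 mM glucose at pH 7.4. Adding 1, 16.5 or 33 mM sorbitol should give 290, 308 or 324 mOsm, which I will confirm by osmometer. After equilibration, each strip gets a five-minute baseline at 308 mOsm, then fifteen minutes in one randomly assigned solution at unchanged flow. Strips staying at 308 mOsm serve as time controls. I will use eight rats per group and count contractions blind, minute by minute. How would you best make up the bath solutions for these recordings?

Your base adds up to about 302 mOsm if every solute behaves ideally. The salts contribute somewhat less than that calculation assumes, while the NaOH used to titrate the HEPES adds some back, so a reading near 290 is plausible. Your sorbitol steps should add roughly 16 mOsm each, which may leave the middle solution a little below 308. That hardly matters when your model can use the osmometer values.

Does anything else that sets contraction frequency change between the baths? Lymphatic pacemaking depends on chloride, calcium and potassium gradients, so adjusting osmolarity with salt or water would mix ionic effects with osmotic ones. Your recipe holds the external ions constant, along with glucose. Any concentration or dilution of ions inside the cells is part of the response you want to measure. The added solute also changes, however, from 1 to 33 mM, and sorbitol is a poor choice for this tissue. Although you could not predict it from the chemistry, experimental data on these vessels, though still sparse, suggest that sorbitol lowers frequency without any osmotic change, by around 20 percent at your baseline dose and more at your highest. Why it does so is unsettled. Your curve would risk mixing a sorbitol dose response with the osmotic one, even after normalizing to baseline.

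I would keep your base and substitute mannitol at 0.182, 3.01 and 6.01 grams per litre, giving the same 1, 16.5 and 33 mM. Prepare all three from one batch at pH 7.4 and measure their osmolarities.

Even mannitol tends to give steady rates for only about twenty minutes. Verify that window at 308 mOsm against strips in a glucose-only bath, meaning your base with 33 mM total glucose. Since high glucose can itself slow lymphatics, include an osmotically matched bath with about 5 mM glucose in that pilot. If the rates agree, equilibrate in the glucose-only bath and introduce mannitol only when the five-minute baseline begins.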